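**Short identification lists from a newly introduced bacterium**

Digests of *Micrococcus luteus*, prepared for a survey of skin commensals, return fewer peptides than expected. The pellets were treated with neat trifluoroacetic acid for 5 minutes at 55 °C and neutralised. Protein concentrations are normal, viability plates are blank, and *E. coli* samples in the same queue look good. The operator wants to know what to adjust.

**Possible cause:** The extraction may not suit this species. Dead cells and abundant protein can accompany poor proteome coverage, as happens with acid-treated *Staphylococcus aureus*. For *Micrococcus*, treat this as a suspicion to test.

**Diagnosis:** From a single culture, prepare acid and bead-beaten extracts in triplicate. For the latter, suspend 2 OD units in 500 µL of buffered 8 M urea, unheated. Beat with 0.1 mm silica at 6.5 m/s for 3 × 45 seconds, pausing for 90 seconds between cycles. Clear at 10,000 × g for 5 minutes. Keep cleanup, digestion, peptide load and acquisition the same throughout, and search without match-between-runs, which can mask the gap.

Assess fully cleaved peptide counts, quantitative precision and the fraction of protein-coding genes represented by at least two peptides.

**Remedy:** Change to bead-beating if it goes clearly deeper. If the methods agree, retain the acid and check the search database.

**Caution:** Hotter acid may not help, and exceeding 2 minutes at 85 °C hydrolyses protein substantially. After any modification, an unspecific search should still show about 94% or more tryptic peptides.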